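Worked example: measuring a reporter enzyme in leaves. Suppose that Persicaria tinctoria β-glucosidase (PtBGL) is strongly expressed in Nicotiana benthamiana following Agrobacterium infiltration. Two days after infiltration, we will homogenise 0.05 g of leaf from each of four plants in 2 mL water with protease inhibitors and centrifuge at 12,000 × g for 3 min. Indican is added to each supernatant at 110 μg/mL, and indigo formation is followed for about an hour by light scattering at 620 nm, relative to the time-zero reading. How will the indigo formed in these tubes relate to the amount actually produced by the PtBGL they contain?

I start with what else in the tube could make indigo. PtBGL cleaves indican to glucose and indoxyl, and the indoxyl oxidises and dimerises in air. N. benthamiana has its own β-glucosidases, and subtracting the time-zero reading would not remove anything they made during the hour. To distort the result, though, they would have to turn over indican at an appreciable fraction of the reporter's rate. I am comparing a strongly expressed enzyme whose natural substrate is indican with incidental activity from a plant that does not make indigo, in an extract diluted about fortyfold. I would expect that background to be very small over an hour. Leaf infiltrated with an empty vector would confirm this and also cover any contribution from Agrobacterium, much of which is pelleted anyway.

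Next I wonder whether the oxidation could fail to keep up. Indican at 110 μg/mL is about 0.37 mM, which can give at most about 0.19 mM indigo, or roughly 49 μg/mL. That needs about 0.19 mM oxygen, against roughly 0.25 mM in air-saturated water, with more entering from the surface. Oxygen should therefore be adequate, although it could slow the final stages if conversion nears completion. A short lag and some loss of indoxyl to side products are plausible, but these affect timing and yield without providing another source of indigo.

I conclude that the indigo formed will be essentially the indigo produced through PtBGL activity, with a negligible host contribution. The rise at 620 nm is a fair readout of the reporter, and I would compare plants using the early, steadily rising part of the curve, before the indican runs low.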